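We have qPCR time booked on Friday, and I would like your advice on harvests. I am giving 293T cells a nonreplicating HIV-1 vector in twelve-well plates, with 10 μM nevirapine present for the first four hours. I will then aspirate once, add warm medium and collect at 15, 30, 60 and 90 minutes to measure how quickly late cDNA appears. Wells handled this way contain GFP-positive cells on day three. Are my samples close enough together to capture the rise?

The detail that stands out is a single medium exchange after a dose about a hundred times the half-inhibitory concentration. Leaving behind one part in a hundred would still halve synthesis. Whether carryover is the real cause is unknown, but suppression can persist for hours after this treatment, beyond what particle decay explains. All four harvests may sit near baseline. Day-three GFP shows only that some particles eventually finished.

Spread Friday's samples out. Take one at the exchange, one every hour for six to eight hours, and one the next day to see whether the deficit closes. Assay early products too, as they should be less suppressed.

Add wells that never see nevirapine and wells that remain in it, with matching exchanges. Using one untreated value as the denominator throughout, ask whether the pulsed curve exceeds the continuously blocked one and approaches the untreated starting slope. Only a prompt return justifies timing from the exchange.

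This forecast has limited evidence behind it, so include extra washes and a shorter pulse if wells allow.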